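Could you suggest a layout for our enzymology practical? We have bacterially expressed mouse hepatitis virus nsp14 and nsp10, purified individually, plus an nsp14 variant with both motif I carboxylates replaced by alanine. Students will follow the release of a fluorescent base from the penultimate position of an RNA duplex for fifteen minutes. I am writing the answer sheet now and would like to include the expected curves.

Pilot the variant before you draw its curve. You can expect a flat blank and a wild-type plateau, but an answer sheet demanding a dead mutant could penalize a correct observation.

Your variant can read flat by FRET. So can SARS-CoV-2 D90A/E92A, yet there is limited evidence that this counterpart slowly releases 2-aminopurine when nsp10 is present. Results conflict across labs for unknown reasons, and neither outcome is assured for your proteins.

Give each group wells containing RNA only, RNA with nsp10, RNA with each nsp14, and RNA with each complete pair. Match concentrations throughout, starting with 0.01–0.1 µM nsp14 and ten times as much nsp10. The RNA-only well sets zero.

If only the pair produces a rise, intrinsic catalysis is supported, though traces of wild type could also explain it. If a lone subunit does about as much, suspect RNase contamination.

Extend your pilot well past the wild-type plateau, because your reporter needs two cuts and fifteen minutes might capture only the lag. Verify the outcome on a gel, and have students answer "detected" or "not detected," with conditions and a detection limit.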